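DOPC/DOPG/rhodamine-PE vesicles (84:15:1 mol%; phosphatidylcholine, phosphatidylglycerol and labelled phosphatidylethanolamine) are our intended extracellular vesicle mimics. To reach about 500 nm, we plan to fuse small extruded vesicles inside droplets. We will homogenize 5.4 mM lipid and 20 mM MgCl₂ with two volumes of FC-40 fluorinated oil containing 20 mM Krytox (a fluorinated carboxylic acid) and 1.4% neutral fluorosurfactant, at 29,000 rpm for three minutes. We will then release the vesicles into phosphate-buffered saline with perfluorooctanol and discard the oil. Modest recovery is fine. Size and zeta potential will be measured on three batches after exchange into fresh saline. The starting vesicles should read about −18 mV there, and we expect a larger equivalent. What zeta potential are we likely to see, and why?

To read −18 mV again, the big vesicles need roughly the same surface composition as the small ones, measured under the same conditions. Size itself shouldn't matter much, since the screening length in saline is under a nanometre, far below either radius. Magnesium could mask the charge, but it binds DOPG reversibly, and exchange into fresh saline should remove most of it.

So does the composition survive? That assumes the oil phase is just a container. For each millilitre of aqueous phase, we have 5.4 µmol of lipid, including 0.8 µmol of DOPG, against 40 µmol of Krytox. That's about seven Krytox molecules per lipid and fifty per DOPG, homogenized over an enormous interface. And Krytox has to interact with the membranes, because its carboxylates recruit them through magnesium.

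Discarding the oil removes most of it, but any left in the bilayer will be negatively charged in saline. Just 1% carryover would add about half as much charge as all the DOPG, and buffer exchange won't readily wash out something so insoluble in water.

Material can go the other way too. A fluorinated acid can pair with lipid headgroups and draw them into the oil. DOPC, with its positive choline group, is a plausible partner, and losing it would enrich the survivors in DOPG. Magnesium bridging could instead remove DOPG, so the direction isn't certain, but that bridging should weaken on release into saline. Either way, modest recovery is only harmless if all the lipids are lost equally.

On balance, I'd expect a potential more negative than −18 mV, very roughly −25 to −40 mV, from retained Krytox and possibly preferential DOPC loss. Before calling these larger equivalents, I'd measure the recovered DOPG-to-DOPC ratio and check for Krytox by fluorine NMR.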